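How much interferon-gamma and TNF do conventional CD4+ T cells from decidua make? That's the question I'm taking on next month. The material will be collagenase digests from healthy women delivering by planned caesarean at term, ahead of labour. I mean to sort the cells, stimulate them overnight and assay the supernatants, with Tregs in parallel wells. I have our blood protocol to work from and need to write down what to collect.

Above all, I must define the conventional fraction as CD25-low/intermediate live CD4+ T cells and leave CD127 and PD-1 out of that decision. Copying the CD25-low CD127-positive blood definition would narrow the population whose cytokines I report.

Trimming away PD-1-high cells as presumed regulators would also be a mistake. Both lineages have more PD-1 in decidua than in maternal blood. The FOXP3-negative PD-1-high cells are probably conventional effectors, given that they lack core Treg markers and express interferon-gamma, the very thing I'm measuring.

For the parallel wells I'll begin with CD25-high CD26-low. CD127 turns up on some Tregs in term decidual digests, so the blood Treg gate would forfeit any that stain above its limit.

What works in one lab doesn't always hold in another. I'll therefore take a portion stained for CD4, CD25, CD26 and CD127 through fixation and FOXP3/Helios staining. At a common CD25 cutoff, I'll see how pure the CD26-low and CD127-low gates are and how much of the whole double-positive CD4+ pool each retrieves. That will settle the Treg wells, and the CD25-low/intermediate cells will be plated with their PD-1-high members included.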